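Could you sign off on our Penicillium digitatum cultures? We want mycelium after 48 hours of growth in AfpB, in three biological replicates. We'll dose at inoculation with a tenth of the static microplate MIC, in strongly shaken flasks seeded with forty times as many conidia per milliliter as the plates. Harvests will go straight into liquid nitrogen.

You're assuming that a dose keeps its meaning when the culture system changes. Potency is measured under a whole set of conditions, and after several are altered, "sub-inhibitory" has to be established again.

For your fungus, going from static plates to shaken flasks makes AfpB much more effective, though the reason is unexplained. I'd expect nothing to freeze, so I can't sign yet.

Even with that heavy inoculum, roughly MIC/60 can block growth entirely, and MIC/130 leaves about 5% of the usual mass. Do a trial run in your actual flasks, with everything as it will be on the day. Cover MIC/16 to MIC/1,000 in twofold steps, plus a control without protein, and widen the series if needed. Weigh at 48 hours, then base your three replicates on a dose that reliably reduces growth but leaves a usable harvest.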